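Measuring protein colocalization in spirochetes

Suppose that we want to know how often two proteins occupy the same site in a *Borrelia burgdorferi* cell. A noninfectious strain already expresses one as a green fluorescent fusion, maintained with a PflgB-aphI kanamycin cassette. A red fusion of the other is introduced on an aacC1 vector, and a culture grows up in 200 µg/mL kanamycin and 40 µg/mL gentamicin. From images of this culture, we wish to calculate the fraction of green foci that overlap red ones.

Ordinarily every surviving cell is scored as a transformant, but here that can understate colocalization by including cells with no red construct. PflgB-aphI can raise gentamicin's minimum inhibitory concentration (MIC) about fourfold, to roughly 80 µg/mL, letting the parent grow at 40. Before imaging, titrate gentamicin in twofold steps against the green parent, since the threshold may differ between backgrounds. Reselect with at least 80 µg/mL, and no less than that parent's MIC, leaving kanamycin unchanged. Calculate overlap only after a parallel parent culture fails to grow and PCR confirms the vector.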